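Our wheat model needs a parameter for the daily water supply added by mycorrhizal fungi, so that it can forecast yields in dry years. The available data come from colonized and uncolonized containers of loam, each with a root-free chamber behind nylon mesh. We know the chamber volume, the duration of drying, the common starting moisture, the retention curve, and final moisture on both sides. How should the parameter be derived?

A chamber of volume V loses water at the mean rate V(θstart − θend)/t. Subtracting treatments gives V(θC − θF)/t, where C denotes controls and F denotes fungus.

Let θU be the final moisture expected in undivided, fungus-free soil. At equal outside moisture:

θC − θF = (θC − θU) + (θU − θF).

The first term is water stranded by the apparatus, since drying loam can partly lose hydraulic contact with mesh. Your model's soil flow already delivers that water, so assigning it to fungi counts it twice and can inflate yields.

To find θU, evaporate saturated, fungus-free cores from above, packed at container density with and without mid-height mesh. Record weights and potentials above and below that plane. Convert each container's outside moisture to an upper potential, and convert the corresponding lower potentials back to moisture. The no-mesh cores give θU. The mesh cores should reproduce θC, allowing for distance and drying rate.

If they do, use V(θU − θF)/t, normalized to your model's soil volume, with uncertainty that may include zero. Treat it as provisional, because bridging is inferred from limited evidence, and check it against undivided containers.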